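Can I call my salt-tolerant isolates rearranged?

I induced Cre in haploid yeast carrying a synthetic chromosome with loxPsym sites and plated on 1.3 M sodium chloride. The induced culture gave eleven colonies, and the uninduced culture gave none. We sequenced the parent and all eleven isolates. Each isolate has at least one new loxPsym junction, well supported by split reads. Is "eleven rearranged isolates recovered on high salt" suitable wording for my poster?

Yes, that wording is fine. Doubt arises when an empty uninduced plate is the only evidence of rearrangement. Cells that escaped recombination can also grow under stress after induction, and they may be the majority, so you would normally select for a Cre activity reporter alongside the stress and then genotype. You have already sequenced every isolate and found junctions absent from the parent, so your count is a direct measurement. Print it as written. Whether those junctions cause the salt tolerance is a separate question.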